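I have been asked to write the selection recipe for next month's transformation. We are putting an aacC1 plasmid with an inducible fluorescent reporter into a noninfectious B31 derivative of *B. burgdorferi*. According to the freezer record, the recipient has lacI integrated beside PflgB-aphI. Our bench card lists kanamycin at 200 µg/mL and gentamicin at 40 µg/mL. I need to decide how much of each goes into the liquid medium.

The PflgB-aphI entry is what changes my recipe. This kanamycin cassette can also give about fourfold protection against gentamicin, moving the minimum inhibitory concentration (MIC) to around 80 µg/mL. If I copy the bench card, I may just regrow the recipient.

I will leave kanamycin at 200 µg/mL and treat 80 µg/mL gentamicin as my floor. That figure has a narrow basis, so I will titrate our actual recipient first, with unmarked and aacC1 strains for reference. For each twofold step, duplicate wells get 100 µL of double-strength drug and 100 µL of cells at 20,000/mL. After at least four days at 34°C in 5% CO2, I will search five dark-field views per well, then check color several days later. My MIC is the lowest dose with red medium and nothing swimming.

If that is 80, I will try 160 µg/mL, provided the aacC1 strain tolerates much more. The doubling is unvalidated, so an equally dense no-DNA culture stays under selection throughout. I will confirm candidates by PCR.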